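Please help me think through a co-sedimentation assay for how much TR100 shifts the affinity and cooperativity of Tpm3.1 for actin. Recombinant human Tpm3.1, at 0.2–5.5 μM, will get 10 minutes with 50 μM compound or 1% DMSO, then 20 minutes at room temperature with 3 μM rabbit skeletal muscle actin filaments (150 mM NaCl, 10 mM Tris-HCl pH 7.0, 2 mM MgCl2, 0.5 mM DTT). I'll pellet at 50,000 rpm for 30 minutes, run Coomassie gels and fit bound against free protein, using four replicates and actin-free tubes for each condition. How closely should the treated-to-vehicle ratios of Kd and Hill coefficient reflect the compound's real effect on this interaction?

Tropomyosin binds weakly as a single molecule and gains most of its apparent affinity through end-to-end contacts along the filament. Your half-saturation point and Hill coefficient capture that combined process. At one dimer per six actin subunits, 3 μM actin offers about 0.5 μM sites, so depletion matters at the low end, and fitting against free protein handles it correctly. The actin-free tubes will account for any protein that pellets by itself, with or without compound.

One might hesitate over using skeletal actin with a non-muscle tropomyosin. However, it is about 93% identical to cytoplasmic actin, the surface that tropomyosin follows is highly conserved, and Tpm3.1 binds it cooperatively. Any modest change in absolute affinity is shared by both arms and should largely cancel. To distort the ratios, the actin isoform would have to change what TR100 does, which is unlikely for a compound directed at tropomyosin's C-terminal region.

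The practical limit is densitometry and curve fitting. Run treated and vehicle samples together with matched DMSO, normalise bound tropomyosin to pelleted actin, and place several points on the steep part of the curve. As a rough estimate, four replicates should resolve a 1.5-fold change in Kd, while the noisier Hill coefficient may need nearer twofold.

Both ratios should reflect the compound's real effect to within that experimental error, with the Kd ratio the more precise.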